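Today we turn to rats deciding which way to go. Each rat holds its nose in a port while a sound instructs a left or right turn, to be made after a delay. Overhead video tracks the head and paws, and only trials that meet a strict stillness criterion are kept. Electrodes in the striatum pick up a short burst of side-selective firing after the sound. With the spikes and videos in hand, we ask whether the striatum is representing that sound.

Consider what "still" means here. It means that the rat moved less than a limit we chose. A rat that leans very slightly left after every left instruction passes every time, even with a limit of one or two percent. The command to lean and the sensation of leaning both follow the sound, so their neural signature can pass for an auditory response.

So we question the video first. Take the accepted trials from one rat, and express head and paw positions relative to their values before the sound. Train a linear discriminant to predict the instruction from motion during the sound and delay. Score it on held-out trials, and compare it with shuffled labels. Repeat for every rat.

Now comes the decisive question: do rats with uninformative motion still show the burst? If so, visible movement is an unlikely explanation, although detecting isometric bracing requires muscle recordings. If only the leaning rats show it, call it possibly movement-related. That link is correlational, so also check whether the lean and burst line up in time.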